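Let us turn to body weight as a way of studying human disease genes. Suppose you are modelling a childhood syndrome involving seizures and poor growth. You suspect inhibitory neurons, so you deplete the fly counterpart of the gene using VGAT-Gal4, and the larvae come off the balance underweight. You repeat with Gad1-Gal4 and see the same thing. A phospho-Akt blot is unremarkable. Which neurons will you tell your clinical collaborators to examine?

Answer "GABAergic neurons" and you may hand them an endocrine effect under the wrong name. In larvae, the usual lines mark different populations, neither wholly GABA-positive. Only VGAT-Gal4 takes in the insulin-producing cells, and those seem capable of changing growth without changing your blot. So deplete the gene there with Ilp2-Gal4. Then shield them from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80, checking that their reporter goes dark. If weight returns to matched control levels, they are implicated, and your Gad1-Gal4 result needs its own explanation.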